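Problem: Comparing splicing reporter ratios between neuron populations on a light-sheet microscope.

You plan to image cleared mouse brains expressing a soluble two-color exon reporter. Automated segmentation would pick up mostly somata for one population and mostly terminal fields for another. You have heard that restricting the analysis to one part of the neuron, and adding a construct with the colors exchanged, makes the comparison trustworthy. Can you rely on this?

Reporter ratios can vary within one neuron even when the fluorophores diffuse freely. In larval fly motor neurons, reporters for mutually exclusive cacophony exons favor the dominant exon more at terminals than in somata. If your mouse reporter behaves similarly, unrestricted segmentation could produce a population difference without any difference in splicing.

Using one compartment reliably removes that mismatch. Exchanging colors is a reasonable test of whether a result depends on the fluorophores, but it cannot replace matching the sites: for one cacophony exon pair, the shift keeps its direction after the exchange.

Image both constructs with the same unsaturated settings. Within one compartment, calculate exon B signal divided by exon A signal for each, multiply the two ratios and take the square root. This gives the molar ratio of reporter products as long as the constructs splice alike. Native isoform proportions need an independent assay.

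Pool sites only after confirming agreement within each identified neuron type in a few animals. For this dataset, segment somata in both populations and compare those.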